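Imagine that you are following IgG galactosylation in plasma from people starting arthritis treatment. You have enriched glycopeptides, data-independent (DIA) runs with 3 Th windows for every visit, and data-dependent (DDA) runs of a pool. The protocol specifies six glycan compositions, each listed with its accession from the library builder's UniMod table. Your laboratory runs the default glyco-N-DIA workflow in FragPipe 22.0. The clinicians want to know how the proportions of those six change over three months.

Build the DDA library and quantify against it, just as your laboratory normally does. Search the pool with the six compositions, filter to a 1% false discovery rate, export the library and extract the DIA signals. For each IgG peptide, divide each glycoform's signal by the sum of all six, and compare visits within each patient.

Some of you will remember that this workflow can lose a great deal. That happens when the search identifies glycans without UniMod identifiers, because the export leaves them behind. In a broad plasma survey, something approaching half of the identifications may go, and additional runs will not rescue them. There you would get better coverage by searching the DIA spectra directly in Byonic, with precursors worked out from MS1.

But look at our protocol. All six compositions are already in the builder's table, so the filter has nothing to remove. You have no reason to change engines or modify the exporter. Give the peaks and Y ions their ordinary inspection, and report the changes as proportions of the specified panel.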